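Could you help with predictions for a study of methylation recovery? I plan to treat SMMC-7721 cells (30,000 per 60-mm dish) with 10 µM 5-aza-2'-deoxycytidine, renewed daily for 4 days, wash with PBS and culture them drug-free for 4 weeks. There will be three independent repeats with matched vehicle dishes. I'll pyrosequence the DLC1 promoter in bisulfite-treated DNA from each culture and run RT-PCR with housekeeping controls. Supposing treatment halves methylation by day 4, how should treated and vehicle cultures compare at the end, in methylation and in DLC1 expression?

The natural expectation is substantial recovery. Decitabine traps DNMT1, so methylation is diluted as DNA replicates. After washout the enzyme is replenished, and partly methylated promoters tend to regain methylation and fall silent again.

Could cells that escaped demethylation take over instead? A dose of 10 µM suppresses growth, so they would have an advantage. However, four daily doses should catch most cycling cells in S phase, and stably resistant mutants should be scarce among 30,000 founders. More importantly, any escapers would push the culture toward high methylation and low expression, just as remethylation does. They would matter if you wanted a remethylation rate within individual lineages, but they don't alter the comparison you are predicting.

The expectation therefore holds. Assuming DLC1 starts methylated and repressed, vehicle cultures should stay that way. Treated cultures should climb from half the vehicle methylation to near it by four weeks, possibly remaining somewhat lower. DLC1 mRNA should rise around the end of treatment, then fall back toward vehicle levels, with some residual expression if recovery is incomplete.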